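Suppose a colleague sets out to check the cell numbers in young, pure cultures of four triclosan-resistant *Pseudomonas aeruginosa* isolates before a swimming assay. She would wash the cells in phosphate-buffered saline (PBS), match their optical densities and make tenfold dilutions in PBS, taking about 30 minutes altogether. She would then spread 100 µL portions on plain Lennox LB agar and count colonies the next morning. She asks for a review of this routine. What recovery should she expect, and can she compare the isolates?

Her routine is sound, and she should expect ordinary recovery. Half an hour in PBS does lead to a strain-dependent undercount of *P. aeruginosa* when the cells are then plated on LB containing triclosan. That loss takes the buffer and the drug together. Her agar is plain LB, for which PBS remains a suitable diluent, and the isolates' resistance plays no part in the measurement. Because the cultures are pure, she has no background organisms to suppress either.

She can carry out the work as follows.

1. She should resuspend each washed pellet until no clumps remain, then match the densities against a PBS blank.
2. She should make each dilution by mixing 100 µL with 900 µL of PBS, using a fresh tip each time.
3. She should spread at least three consecutive dilutions in duplicate, so that one is likely to be countable, and include a plate of PBS alone to reveal contamination.
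4. After overnight incubation at 37 °C, she should choose plates with roughly 30 to 300 well-separated colonies.
5. She should multiply the average colony number by ten, to account for the volume spread, and then by the dilution factor. The answer is colony-forming units per milliliter of the matched suspension.
6. She should repeat the count with separately grown cultures before deciding that any isolates differ.

She can expect each dilution to give about a tenth as many colonies as the one before. Duplicate plates will scatter a little, since sampling alone gives a standard deviation of about ten on a count of a hundred. Matched densities need not give identical counts, because cell size and clumping can vary among isolates.

She should go ahead with PBS and plain LB agar, and use the uncorrected counts to compare the isolates and set up her assay.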